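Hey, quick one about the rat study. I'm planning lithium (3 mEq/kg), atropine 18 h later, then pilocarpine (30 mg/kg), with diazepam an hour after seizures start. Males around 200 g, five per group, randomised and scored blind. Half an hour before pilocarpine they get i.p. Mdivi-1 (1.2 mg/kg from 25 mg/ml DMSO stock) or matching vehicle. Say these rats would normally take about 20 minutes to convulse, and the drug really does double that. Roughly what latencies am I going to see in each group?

The DMSO is the thing I'd check first, since large doses can shift seizure threshold. Here, though, a 200 g rat needs 0.24 mg of Mdivi-1, which is only 9.6 µl of your stock. That works out to about 0.05 ml/kg, or roughly 50 mg/kg of DMSO, whereas effects on excitability are mainly a concern at doses of roughly a gram per kilogram and above. Your controls also get the same amount, so it shouldn't noticeably move the baseline or create a difference between groups.

So expect about 20 minutes in the vehicle group and about 40 minutes with Mdivi-1, both timed from the pilocarpine injection. Individual rats will scatter around those values. As a rough guess, controls might fall between 15 and 30 minutes and treated animals between 30 and 55. With five per group the means won't land exactly on 20 and 40, but a true doubling should usually be apparent with that sort of spread.

The diazepam won't affect these numbers, because it goes in an hour after each rat's seizures begin, by which point you've already recorded the latency. It will just fall later on the clock for the treated animals, at around 100 minutes after pilocarpine compared with around 80 for controls, so plan your observation time around that.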